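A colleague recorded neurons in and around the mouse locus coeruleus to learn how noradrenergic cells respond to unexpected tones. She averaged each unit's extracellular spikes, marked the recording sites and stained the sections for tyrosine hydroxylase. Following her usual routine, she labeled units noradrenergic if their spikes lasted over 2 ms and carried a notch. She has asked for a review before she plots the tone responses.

The units should be sorted again first. An ordinary spike can exceed 2 ms simply because all its phases are slow, and demanding a notch may discard many of the cells she wants. A better sign is a trough that arrives late relative to the first phase.

She should filter all waveforms alike, ideally at 0.3–3 kHz, and display them with the main peak up. Using one onset rule, she should time the baseline crossing after the peak (D2) and the subsequent trough (D3), then calculate D3/D2. Division removes overall slowness, leaving ordinary spikes near 1.5. Units above roughly 1.7 become candidates, whether notched or smooth.

That figure comes from rat A7 and lacks independent validation, so it needs recalibrating here. With the tone responses hidden, she should plot a histogram of the ratios and put the boundary in the gap. A continuous spread would not justify two classes. Since other neurons can also have late troughs, only candidates recorded among tyrosine hydroxylase-positive cells should be reported as putatively noradrenergic.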